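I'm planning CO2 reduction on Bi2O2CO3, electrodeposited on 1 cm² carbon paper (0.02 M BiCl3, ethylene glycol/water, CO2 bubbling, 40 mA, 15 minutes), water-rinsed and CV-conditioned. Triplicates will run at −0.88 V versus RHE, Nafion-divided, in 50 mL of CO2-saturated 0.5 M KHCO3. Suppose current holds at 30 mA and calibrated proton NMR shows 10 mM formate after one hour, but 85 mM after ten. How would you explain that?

The obvious reading is sustained reduction of CO2 to formate, with some loss of efficiency over time. Let me check the charge. One hour at 30 mA is 108 C, enough for 0.56 mmol of formate at two electrons each. You find 0.50 mmol, so the Faradaic efficiency is about 89%. Ten hours could give 5.6 mmol, and you find 4.25 mmol, or about 76%. Both are reasonable for bismuth at this potential.

What could undo that is another carbon source, since the catalyst contains carbonate, was made in glycol and sits on carbon. Could any of them supply 4.25 mmol? Deposition passes 36 C, which at roughly three electrons per bismuth gives 0.12 mmol of Bi and only 0.06 mmol of carbonate, between 1 and 2% of the product. Glycol would have to contribute about 130 mg even if both carbons became formate. A rinsed square centimetre won't retain anything like that, and the conversion is an oxidation. The paper weighs roughly 5–15 mg, so consuming it entirely would give only about a millimole, and graphitic carbon is stable at this potential anyway. None comes close, and a residue would run out early, whereas you gain another 3.75 mmol after the first hour. The bicarbonate is a large reservoir, but it exchanges with the supplied CO2 as part of the same feed.

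So why 85 mM instead of 100? The last nine hours average about 74% efficiency at unchanged current. Hydrogen evolution may take a growing share as the subcarbonate reduces and restructures, and some formate may cross the Nafion. These two measurements don't separate those losses, though formate in the anolyte would reveal crossover.

The straightforward reading holds: your electrode is reducing CO2 to formate throughout, with the efficiency based on recovered product easing from about 89% in the first hour to 76% over the whole run.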